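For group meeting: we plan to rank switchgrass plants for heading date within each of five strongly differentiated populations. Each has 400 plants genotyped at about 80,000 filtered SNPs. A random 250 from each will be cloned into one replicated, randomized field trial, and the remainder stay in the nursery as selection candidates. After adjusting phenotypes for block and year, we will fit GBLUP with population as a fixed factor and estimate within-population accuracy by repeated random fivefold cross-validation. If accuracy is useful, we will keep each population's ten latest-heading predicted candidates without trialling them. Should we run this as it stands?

What matters is whether accuracy estimated among trial plants carries over to the untested nursery plants. With strongly differentiated populations, my first worry is that predictions could look excellent merely by recovering population means. Here population is a fixed factor, and accuracy and selection are both within populations, so those mean differences shouldn't inflate the result.

Relatives shared across random folds are the next possibility. They can make cross-validation optimistic for unrelated material or later generations. But the 150 candidates in each population are a random remainder of the same 400 plants, so they should be as related to the training set as the held-out plants are. Prediction through kinship is legitimately useful for them. The final model also trains on 250 per population rather than 200, making the estimate slightly conservative if anything.

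Marker effects may differ among populations, and switchgrass ploidy differences could complicate genotype calls. Either might weaken prediction, as might incomplete marker coverage, but the loss would appear in the affected population's cross-validation, before anyone selects on it. Nursery conditions cannot distort the ranking because candidates contribute only genotypes.

Is the phenotype itself suitable? Heading date is generally highly heritable in switchgrass, and randomized clonal replication with block and year adjustment should measure it well. One site limits claims about distant latitudes, though nothing in the stated aim requires those. Keeping ten of 150 without trialling them will produce some individual mistakes, but the selected group's average should still shift later, roughly in proportion to accuracy and the genetic variation available.

The validation closely mirrors the intended use, and I see little chance of a serious failure that it would conceal. I would go ahead as planned and keep the ten latest predicted candidates wherever that population's accuracy proves useful.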